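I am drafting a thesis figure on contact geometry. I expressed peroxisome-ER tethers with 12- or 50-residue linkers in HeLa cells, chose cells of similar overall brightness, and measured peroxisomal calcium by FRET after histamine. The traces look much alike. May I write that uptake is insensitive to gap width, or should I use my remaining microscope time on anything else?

Spend it on an ACBD5 knockdown. That native tether may be holding the organelles together for both constructs, hiding a difference in their ability to rescue uptake.

Set up each construct and a non-bridging control under both ACBD5 and control siRNA. Allow 72 hours for siRNA and 24 for plasmids. Check for protein loss and faster unstimulated peroxisomes.

Change your cell selection too. Equally bright cells can carry very different amounts of tether on peroxisomes, and a linker can shift those organelles toward the nucleus. Quantify both, and compare cells that agree in peroxisomal signal and position. This safeguard is untested, so show matched and unmatched results.

Apply 100 µM histamine in calcium-free buffer, followed after recovery by 1 mM calcium. Plot baselines and peaks beside the rises, including cytosolic recordings. Across independent transfections, test whether knockdown alters the difference between tethers.

Leave gap width out of your conclusion until electron microscopy shows that the gaps differ, and targeting, position, contact extent and cytosolic responses prove comparable.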